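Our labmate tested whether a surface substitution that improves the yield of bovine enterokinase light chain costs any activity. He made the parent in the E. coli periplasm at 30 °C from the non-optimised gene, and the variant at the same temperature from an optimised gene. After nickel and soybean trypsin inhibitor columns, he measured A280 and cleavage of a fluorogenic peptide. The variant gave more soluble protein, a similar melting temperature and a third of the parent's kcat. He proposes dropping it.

It is too early to discard this variant, because the substitution and the gene version changed together. Identical enterokinase proteins can differ roughly three- to fivefold in apparent kcat according to their codons and expression temperature, and the more productive condition often gives the slower preparation. Holding temperature constant dealt with only one of those factors.

His quality checks do not close the gap. A partly impaired enzyme can be retained by the inhibitor and contribute to A280, while preparations with very different turnover can melt almost alike.

He should put the substitution into the non-optimised parent plasmid and grow both at 30 °C, keeping the strain, induction and columns the same. Several separate preparations of each will show how large a difference is meaningful. Where titration is possible, he should report Vmax/[active sites] along with the active fraction. If the deficit survives, remaking the pair at 37 °C will test whether it is robust.

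Misfolding remains an unproven explanation, and the pattern varies between variants, so no correction factor can rescue his present numbers.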